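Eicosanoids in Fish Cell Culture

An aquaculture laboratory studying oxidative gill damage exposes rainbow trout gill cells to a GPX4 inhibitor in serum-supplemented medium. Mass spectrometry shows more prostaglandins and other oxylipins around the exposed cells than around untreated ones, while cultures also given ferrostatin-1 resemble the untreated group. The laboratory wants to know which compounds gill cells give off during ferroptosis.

Answering requires two further groups. The more important receives ferrostatin-1 alone, because the drug can depress normal prostaglandin production and so disguise an undiminished response as a rescue. This is known from mouse cells and must be checked in trout. Divide exposed by untreated concentrations, then co-treated by ferrostatin-only concentrations. Dependence is supported when the second ratio approaches one and lies clearly below the first. The other group is medium incubated without cells. A compound that fails to exceed this level may be elevated only because dead cells no longer consume it.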